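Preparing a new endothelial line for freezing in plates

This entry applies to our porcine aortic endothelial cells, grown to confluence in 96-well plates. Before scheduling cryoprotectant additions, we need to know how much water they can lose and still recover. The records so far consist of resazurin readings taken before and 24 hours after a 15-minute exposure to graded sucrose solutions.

1. Run NaCl and sucrose side by side, matched from 500 to 4000 mOsm/kg in one buffer. Sugar alone may understate tolerance because it can be more damaging, while salt alone may overstate safety in sugar.
2. Verify osmolalities, since concentrated sucrose exceeds ideal predictions.
3. Keep the existing timing, and divide each final-to-initial ratio by that of washed isotonic controls to account for handling.
4. Compare curves, because the gap is not consistent between laboratories.
5. Select an osmolality below either curve's decline, so both support it, and confirm it in the full protocol.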